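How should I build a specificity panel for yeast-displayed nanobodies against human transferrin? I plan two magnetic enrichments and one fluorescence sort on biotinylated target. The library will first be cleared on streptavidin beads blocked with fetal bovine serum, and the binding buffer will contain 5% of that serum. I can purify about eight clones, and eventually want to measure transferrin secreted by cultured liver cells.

Best answer. Start with what is inside your blocker. You are clearing the library against a biological fluid, and such fluids can contain a cousin of the target. Clearing is no guarantee that clones recognising both will disappear. The cousin may be poorly exposed in the mixture, and whatever escapes is collected on the target at the next step.

Bovine serum contains bovine transferrin. If cross-reactive clones survive, a panel of unrelated proteins will make them look selective, and serum in your culture medium could later be counted as secreted product. Phage-selected lysozyme binders can fail in this way, binding the related milk protein α-lactalbumin as tightly as their target despite depletion and panning in milk. The evidence is thin and the mechanism unproven, so for yeast and serum this is a suspicion to check.

Put purified bovine transferrin at the head of your panel. Titrate it and human transferrin in the same iron state, with the same assay orientation and fitting model. For micromolar binders, use twofold steps from about 0.08 to 10 µM, going lower if the responses saturate. Report Kd(bovine)/Kd(human), where a value around one means the clone cannot tell them apart. Add serum albumin and streptavidin at the top concentration, and run an unselected nanobody against everything.

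Also compare binding to target beads and serum-only beads after each round, since high background makes the homologue test more urgent. If selectivity is poor, consider a serum-free blocker and counter-selection on purified bovine transferrin, then measure the ratio again.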